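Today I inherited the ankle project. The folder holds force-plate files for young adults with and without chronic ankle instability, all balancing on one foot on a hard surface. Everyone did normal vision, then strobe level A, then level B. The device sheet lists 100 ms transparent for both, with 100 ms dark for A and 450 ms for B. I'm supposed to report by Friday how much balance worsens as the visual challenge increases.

Before I draw a line through these conditions, do I know that B is harder? Dark time divided by cycle time gives 50% for A and 82% for B. But the reciprocal of cycle time gives 5 Hz and 1.8 Hz. Two things moved, and they could pull sway in opposite directions. I'll code A and B as unordered categories.

I should expect controls to jump well above baseline and then stay about level. The unstable ankles might even look worse under A, so I mustn't assume that means swapped files. Support for such a reversal is slim, though, and B always came last here. Practice would look just the same, and only a counterbalanced repeat could tell me which it was.

I'll commit to mediolateral velocity before opening anything, calculate 100 × (strobe − normal) / normal, and run a two-sided test of group by setting before any pooling. Then I'll go through raw velocities and count retries. Friday's report will call B more challenging only in a group where the measurements show it.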